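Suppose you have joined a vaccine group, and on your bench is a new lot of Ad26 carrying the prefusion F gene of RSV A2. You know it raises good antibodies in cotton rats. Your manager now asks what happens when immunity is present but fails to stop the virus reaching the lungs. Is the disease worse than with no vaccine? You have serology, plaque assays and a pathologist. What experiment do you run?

Challenge with subgroup B, and give barely enough vaccine to seroconvert. Specifically, put most animals at 2×10⁵ to 6×10⁵ particles, leaning low. Wait seven weeks, give the usual 10⁵ pfu of B Wash 18537, and examine the lungs five days afterward.

Why not simply use more A2? Because matched protection behaves like a switch. Animals without antibodies get infected, and animals with them almost never do, even at ten times the inoculum. All you are likely to gain is more alveolitis in everyone. And why not just change strains? Because from a million particles upward, the vaccine covers B as well. You need both changes at once.

Those numbers come from one vaccine and one B strain in adult animals, so try your own lot in two- to threefold steps. Look for three in four seroconverting, by either binding or neutralization before challenge. Note what fraction end up both seropositive and infected, and divide your target by it. If you want sixteen and the fraction is 0.4, you need forty and a few extra. Keep some fully protected groups too, since protein vaccines have damaged lungs from which no virus could be grown.

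Next, check your controls. Formalin-inactivated vaccine must produce significantly more alveolitis than mock vaccination or previous infection. Then sort your vaccinees into antibody with virus, antibody without virus, and virus without antibody. Compare each set with each control, because averaging them can bury a small signal.

What if somebody insists on A2? Add lung RT-qPCR for NS1, normalize to beta-actin, and draw your threshold ten standard deviations above the mock-challenged geometric mean. See that it follows nasal titers, and report it on its own, because RNA need not mean live virus. And remember that however reassuring your rats are, they cannot guarantee safety in babies.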